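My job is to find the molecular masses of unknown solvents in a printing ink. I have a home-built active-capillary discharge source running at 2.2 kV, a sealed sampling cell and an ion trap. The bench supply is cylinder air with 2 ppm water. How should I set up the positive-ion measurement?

I'd be inferring what went in from what leaves a reactive process, and such processes can invent extra species. PCR does it when long and short strands pair, producing bands that resemble new transcripts. My extras would be fragments, so I'd report several light solvents and miss the heavier parent.

In very dry air, sources of this type can protonate through m/z 29, probably N₂H⁺, instead of mainly forming NO⁺ adducts. Small ketones disintegrate, giving collision-like spectra with no collision energy. For my source and solvents, that's only a suspicion.

I'll check a low-mass blank for 29, if the trap allows, then run pure 2-pentanone dry and with three quarters of the flow bubbled through water, waiting at least eight minutes. If 87 replaces 45, I'll measure the ink humid.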